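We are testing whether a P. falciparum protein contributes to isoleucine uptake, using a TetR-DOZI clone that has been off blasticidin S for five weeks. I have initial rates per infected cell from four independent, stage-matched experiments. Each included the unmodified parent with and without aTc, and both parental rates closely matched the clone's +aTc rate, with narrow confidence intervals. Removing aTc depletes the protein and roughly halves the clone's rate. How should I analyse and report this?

Use the ordinary comparison of the clone with and without aTc. That comparison misleads when an engineered line is already impaired on aTc, through its tag, incomplete rescue or selection, because a defect in both arms drops out of the ratio. Your clone on aTc transports at the parental rate in the same experiments, so it is a sound reference. The parent also shows that aTc itself has no appreciable effect on uptake.

1. For each experiment, average the technical replicates to obtain one initial rate per infected cell for each condition. Use the same background subtraction throughout.

2. Within each experiment, divide the clone's −aTc rate by its +aTc rate. Keeping the cultures paired limits the influence of day-to-day variation. Your sample size is four, however many tubes you counted.

3. Take the natural logarithms of the four ratios, and calculate their mean, m, and sample standard deviation, s.

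4. Report exp(m) as the fraction of uptake remaining. With four experiments, the 95% confidence limits are exp(m − 3.18 × s/2) and exp(m + 3.18 × s/2). The percentage reduction is 100 × (1 − exp(m)).

5. Plot the absolute rates for all four conditions, joining points from the same experiment, and put your evidence of depletion beside them. Give the ratio of each clone arm to the parent, with its interval, in the legend.

If the interval for the withdrawal ratio lies below one, state that depletion reduces isoleucine uptake by about half, which supports a contribution by this protein. The remaining uptake might depend on residual protein or on another route, so avoid saying that the protein accounts for exactly half of transport. The result also leaves open whether it carries isoleucine itself or assists something that does.

You can write this up from the data you already have.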